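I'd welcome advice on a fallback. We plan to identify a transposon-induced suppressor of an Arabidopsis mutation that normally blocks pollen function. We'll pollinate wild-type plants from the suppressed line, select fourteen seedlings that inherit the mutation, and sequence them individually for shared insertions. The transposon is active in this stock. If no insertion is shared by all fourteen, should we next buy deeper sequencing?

I would first look at the insertions that narrowly failed. Your pipeline applies an absolute requirement before any candidate is tested, and true cases that fall slightly short never reach you. Metabolite software has this weakness when an early intensity filter deletes a compound's weak companion ions, and no later adjustment brings them back.

Your early filter is fourteen of fourteen. The cross selects any pollen grain that overcomes the block, by whatever means. One seedling with a different suppressor would erase the right insertion and make the allele seem untagged. More reads cannot find something that the seedling never inherited.

In S-type male-sterile maize, new restorers arise often enough, and are selected strongly enough through pollen, to produce just such noncarriers. Whether your mutation is as easily suppressed is unknown, so check.

Keep insertions found in at least twelve seedlings, as a starting allowance, and confirm absences by PCR. Use each noncarrier as a pollen parent. Poor transmission of the mutation would suggest a chance escape. Good transmission should prompt you to map its suppressor, and if that lies elsewhere while suppression in carrier siblings maps to your candidate, disregard the exception and keep the candidate.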